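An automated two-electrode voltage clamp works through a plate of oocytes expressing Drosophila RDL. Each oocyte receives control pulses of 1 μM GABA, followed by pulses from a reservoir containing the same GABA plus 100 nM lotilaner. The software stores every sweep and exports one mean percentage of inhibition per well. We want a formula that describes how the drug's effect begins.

Each sweep records the net effect of the drug at that moment, and an allosteric antagonist can increase current before it inhibits.

Write the current in pulse n at time t as I(n,t) = C(t) × f(n,t), where C is the control response and f is the drug's effect. Slow binding with pure block gives f = 1 − b, where b is the blocked fraction, so f can never exceed 1. Lotilaner breaks that limit: on previously unexposed RDL at low GABA, f is about 1.3 at the first peak and 0.7 at later peaks. Averaging the first two gives 1.0, which conceals both effects.

The quantity to export is therefore 100 × I(n,t) / C(t), for every pulse, at both peak and end. Take C from the last of five 30-second GABA pulses given a minute apart, at EC10 or below. Fipronil wells should show inhibition from the first pulse, and inactive enantiomer wells should stay within about 10% of control.

The overshoot rests on limited evidence, so inspect the first sweeps afresh whenever the drug, receptor or concentrations change.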